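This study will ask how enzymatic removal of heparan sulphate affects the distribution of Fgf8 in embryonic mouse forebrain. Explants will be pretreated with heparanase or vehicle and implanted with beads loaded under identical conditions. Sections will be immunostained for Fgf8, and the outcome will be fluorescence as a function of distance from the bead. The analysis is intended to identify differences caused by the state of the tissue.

Rationale. Equal loading does not guarantee equal sources at fixation. In this system, bead signal declines to approximately half by four hours after heparanase and remains stable without it. A single late comparison with beads masked would combine that decline with any tissue effect. Interpretation will therefore depend on a comparison of the beads themselves.

1. Sampling. Separate explants will be fixed at one, two and four hours, with both arms processed in parallel. Two early times are needed because the treated profile moves from above control at one hour to below it at two, while the beads are still alike.

2. Imaging. Sections will be stained together and acquired at a single exposure at which the beads are unsaturated.

3. Source measurement. Before any masking, mean intensity will be taken in a thin band at each bead's outer edge. Background will be subtracted, and values summarised per explant.

4. Source comparison. At each time, the difference between arms will be set against the scatter between explants. A difference exceeding that scatter will mean the sources are unequal. Agreement is expected at one and two hours, but not at four.

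5. Profiles. Beads will then be masked, and tissue fluorescence plotted against distance for each arm and time.

6. Times with unequal sources. The profile will be presented with the bead depletion and a statement that source and tissue effects cannot be separated. Agreement at earlier times will not be used to validate this comparison. Nor will the loss be assigned wholly to the bead, which is unlikely to explain all of it given that the profile falls before depletion is detectable.

7. Times with equal sources. These will form the primary analysis, and profile differences at these times alone will be attributed to the tissue.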